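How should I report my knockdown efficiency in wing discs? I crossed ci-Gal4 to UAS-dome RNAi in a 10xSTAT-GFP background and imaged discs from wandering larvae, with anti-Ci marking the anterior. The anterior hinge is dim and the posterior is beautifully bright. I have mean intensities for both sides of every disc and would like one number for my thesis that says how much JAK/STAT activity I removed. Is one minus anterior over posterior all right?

That number would overstate your knockdown and miss a second phenotype, because your posterior is probably brighter than normal.

JAK/STAT restricts expression of its own secreted ligand, Unpaired (Upd). Cells depleted of Dome make extra Upd, which they cannot respond to but their posterior neighbours can. Your denominator therefore rises as your numerator falls. Here is what I would do.

1. Reconsider the inhibitor. If you want a local block, use dominant-negative Dome, which lacks the intracellular domain. It traps Upd and avoids a comparable effect on neighbours, although inhibition may be milder. Switching to stat92E RNAi would still let ligand escape.

2. Image driver-only discs of the same stage with identical settings. After subtracting background, divide RNAi anterior by control anterior, and RNAi posterior by control posterior. One minus the first ratio is your fractional loss of reporter signal. Report the second too, expecting it to exceed one.

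3. Run upd in situ hybridization from early to late third instar. Broad distal expression normally resolves into five hinge spots, so look for stronger, unresolved staining anteriorly. As an independent check, see whether stat92E mutant clones keep expressing upd in the pouch.

4. Score the posterior for reduced mirror, a notum marker, and ectopic Nubbin. The extra signalling can be enough to induce wing tissue.

5. If you find ectopic wings, coexpress dominant-negative Dome with a dome hairpin directed against the deleted intracellular region, so that the trap is spared. They should disappear if escaping ligand causes them.

Don't use posterior inhibition as a symmetrical control. Those cells need the pathway to offset Engrailed's effects on survival and cycling, and the compartment shrinks severely without it.

The size and reach of the posterior increase are not established, so measure them against your own controls. Nor is it known whether Stat92E represses upd directly.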